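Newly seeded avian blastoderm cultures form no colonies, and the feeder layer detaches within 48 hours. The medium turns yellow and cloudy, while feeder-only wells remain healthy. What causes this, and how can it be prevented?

This is almost certainly microbial contamination, probably bacteria introduced with the blastoderms. Healthy feeder-only wells largely clear the feeders and shared medium, leaving the eggshell, instruments and dissection buffer as the main suspects.

Check a well at 400× under phase contrast. Bacteria appear as uniform rods or cocci, and yeast as budding ovals. Yolk also clouds medium, but its droplets vary in size and don't multiply. Discard affected cultures and clean the incubator, handling waste carefully because eggs can carry Salmonella.

Shells are the likeliest source. Use fresh, clean, uncracked eggs, wipe them with 70% ethanol and let them dry. Crack them away from the culture area, change gloves and keep the outer shell from touching the contents. Autoclave instruments and filter paper rings, resterilise tools between eggs and use fresh sterile buffer. Pass each blastoderm through three washes, and include 100 U/mL penicillin and 100 µg/mL streptomycin in both washes and medium. Seed embryos separately so that one bad egg can't spoil the batch.

To locate the source, incubate antibiotic-free medium for two days with unused buffer, an instrument rinse or the final embryo wash, alongside medium alone. If only the embryo wash grows organisms despite careful shell cleaning, try 50 µg/mL gentamicin for the first few days and change egg supplier, ideally to a specific-pathogen-free flock.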